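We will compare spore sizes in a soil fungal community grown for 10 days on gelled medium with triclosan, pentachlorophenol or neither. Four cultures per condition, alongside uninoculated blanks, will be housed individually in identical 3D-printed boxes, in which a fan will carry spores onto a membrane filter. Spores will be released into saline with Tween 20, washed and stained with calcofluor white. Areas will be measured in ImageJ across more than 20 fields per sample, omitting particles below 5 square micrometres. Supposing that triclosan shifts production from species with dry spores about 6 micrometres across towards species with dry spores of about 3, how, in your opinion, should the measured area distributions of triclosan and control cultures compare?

Collecting spores by airflow relies on their being dry, readily detached and slow to settle. It would miss much of a population held in slimy heads, but both of your groups are dry-spored. Smaller spores could still be favoured in transit. Rough settling speeds are 1 millimetre per second at 6 micrometres and a quarter of that at 3, both far below ordinary fan-driven air speeds. Species will differ somewhat in ease of release, but the boxes are identical, and erasing the shift would require one size class to be almost absent from the filters. That is unlikely here.

The image analysis relies on spores being visible, separate and larger than the cutoff. For round spores, diameters of 6 and 3 micrometres give projected areas of about 28 and 7 square micrometres. Your cutoff corresponds to a diameter of about 2.5 micrometres, so it will trim the lower tail of the small population while keeping its peak. Chains or clumps that survive the Tween will add some larger objects. Both effects could understate the shift, but neither is likely to hide a fourfold difference in area.

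Calcofluor also needs accessible wall polysaccharide, and heavily pigmented spores can stain dimly. That would change the answer only if one group were largely invisible, which nothing here suggests. A glance at matching brightfield images would show it.

You should see the triclosan distribution shifted towards smaller areas, with more particles near 7 square micrometres, fewer near 28, and a lower mean and median than the control. If both groups persist, expect two peaks whose relative heights change, with the overall shift depending on how complete the replacement is. The blanks should contribute few particles. The proportions will describe the airborne spores, but their direction of change should reflect the shift in production.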